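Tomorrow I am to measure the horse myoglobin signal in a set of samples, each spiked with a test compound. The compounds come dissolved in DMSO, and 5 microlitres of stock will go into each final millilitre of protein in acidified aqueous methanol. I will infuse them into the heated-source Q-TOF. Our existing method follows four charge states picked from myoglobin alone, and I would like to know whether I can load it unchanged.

Five microlitres in a millilitre is only 0.5% DMSO. The charge loss I would worry about for acid-unfolded myoglobin in a heated source starts above about 3% and reaches one to three charges near 15%. At those levels, where findings vary between labs, I would compare spectra with and without DMSO before choosing windows. Down at half a percent, charge changes little or rises slightly, so the four states picked from myoglobin alone should still cover the strongest peaks. I will load the existing method and run the set.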